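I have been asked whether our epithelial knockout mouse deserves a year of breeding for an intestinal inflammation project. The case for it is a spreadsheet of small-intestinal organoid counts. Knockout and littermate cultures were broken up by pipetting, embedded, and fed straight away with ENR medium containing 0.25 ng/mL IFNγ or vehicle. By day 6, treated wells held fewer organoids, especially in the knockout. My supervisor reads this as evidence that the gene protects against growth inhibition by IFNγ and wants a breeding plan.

First I need to repeat the comparison with the fragments given at least 90 minutes in cytokine-free medium before dosing. Freshly broken organoids are injured, and even 0.25 ng/mL IFNγ reduces their establishment, although recovered fragments tolerate it. Our knockout might simply cope worse with cytokine while wounded. The vehicle wells cannot settle that, because the loss requires injury and cytokine together.

On day 0, I will make one pooled suspension per culture, note the disruption time, and seed about 100 fragments per 30 µL Matrigel dome. Once set, each dome gets 500 µL of plain ENR. I will wait 24 hours for both genotypes, which leaves a comfortable margin.

On day 1, I will count established organoids and add 0.25 ng/mL IFNγ or vehicle, refreshing on day 3. On day 5, everything returns to plain ENR, since five days of exposure can deplete Lgr5-positive stem cells. Four days is a working choice and is not proven harmless.

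On day 6, I will record number, which mainly reports survival, and area, which reports growth. I will split all wells at the same ratio on day 7 and count on day 10. Relative growth is the treated count divided by the vehicle count within each genotype.

The timing evidence comes from one laboratory, so I will also include immediate IFNγ and vehicle wells and calculate establishment as viable organoids divided by fragments seeded. If loss appears only with immediate dosing, it is injury-dependent. If it persists after the wait, I will try longer recovery or a lower dose before interpreting it.

A growth difference that holds in recovered cultures would support the project as proposed. A difference confined to fresh fragments would point toward a project on acute injury. The breeding plan has to wait for that answer.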